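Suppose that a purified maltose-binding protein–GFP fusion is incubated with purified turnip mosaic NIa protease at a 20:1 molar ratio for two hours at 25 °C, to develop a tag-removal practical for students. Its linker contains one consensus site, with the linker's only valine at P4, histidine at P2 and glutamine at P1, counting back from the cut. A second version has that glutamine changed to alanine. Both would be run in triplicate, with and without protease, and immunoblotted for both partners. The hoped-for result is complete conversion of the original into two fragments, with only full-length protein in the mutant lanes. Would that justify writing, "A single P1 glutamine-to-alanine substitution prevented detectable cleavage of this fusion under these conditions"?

The sentence requires that the protease was active, that the substitution was the only relevant difference, and that cleavage of the mutant could have been seen.

Complete conversion of the original, with none in its protease-free lanes, would establish activity and exclude spontaneous breakdown. It would also show that both fragments transfer and are recognised on the blots. Because both partners are probed, loss of one epitope could not conceal cleavage, and triplicates make an accidental omission of enzyme implausible.

The less certain assumption is that removing the glutamine leaves the protease nowhere else to cut. It might shift to a neighbouring position, but recognition depends strongly on valine at P4, and the linker has no second valine to anchor another site. It might instead cut within either partner, or slowly accept alanine at P1. Two hours with one enzyme per twenty substrates could reveal such slow cleavage, but any detectable amount would produce fragments in the mutant lanes. These possibilities could therefore prevent the hoped-for result, but could not undermine it once obtained.

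The substitution might also alter the linker's accessibility as well as its recognition. However, the sentence attributes the effect only to the substitution, which would be true by either mechanism.

Finally, a trace of cleavage could lie below the blot's sensitivity, and a single completed reaction cannot give the ratio of the two cleavage rates. The wording claims neither absolute resistance nor a rate, since it is restricted to detectable cleavage, this fusion and these conditions.

The hoped-for result would therefore justify the sentence as written, and the experiment can proceed as planned.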